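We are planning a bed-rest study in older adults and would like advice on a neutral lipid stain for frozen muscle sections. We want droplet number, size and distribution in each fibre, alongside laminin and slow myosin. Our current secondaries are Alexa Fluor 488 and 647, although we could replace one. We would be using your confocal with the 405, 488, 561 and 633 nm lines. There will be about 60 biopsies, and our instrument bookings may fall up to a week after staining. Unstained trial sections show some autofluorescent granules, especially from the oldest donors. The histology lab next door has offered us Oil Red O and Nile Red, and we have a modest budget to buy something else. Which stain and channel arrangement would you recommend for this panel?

I'd buy BODIPY 493/503 and image it at 488 nm. Keep slow myosin on Alexa Fluor 647 using the 633 nm line, and replace your 488 secondary with a 405-excited one for laminin, which is abundant enough for that weaker channel. Leave out DAPI and keep 561 nm unstained.

That empty channel helps because the granules are very likely lipofuscin, which increases with age and could be counted as droplets. It fluoresces in both green and red, whereas BODIPY droplets should be essentially green only, so you can mask it. Scan sequentially, collecting BODIPY at about 500 to 540 nm and lipofuscin at 580 to 630 nm, and set the rule on unstained and single-stained sections from your oldest donors. Avoid Sudan Black quenching, since it stains lipid.

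Fix 8 to 10 µm sections in 4% formaldehyde for 10 to 15 minutes, checking that your myosin antibody tolerates this. Avoid acetone and alcohols, and keep detergent minimal. After the antibodies, apply BODIPY at 1 µg/ml for 30 minutes, wash, and use a non-hardening aqueous mountant. Image with a 63x oil objective, a pinhole of one Airy unit, roughly 0.1 µm pixels and low, fixed laser power.

The week's delay is the main risk, as BODIPY can fade and leak from droplets, and counts may fall within days even while stained area holds steady. Ideally, hold sections at minus 80 °C and stain the day before each booking. Otherwise, do the antibodies ahead, keep slides in PBS in the dark at 4 °C, and add BODIPY on the day. Compare days zero and seven in a pilot, and put each participant's before and after sections on one slide.

If BODIPY doesn't hold up, trial LipidTOX Deep Red with myosin moved to 488 nm, as lipofuscin is usually weaker in far red. Oil Red O is a workable free fallback for total area, but it can fuse or miss droplets and skew signal towards the fibre edge. A change across the whole fibre could then look purely peripheral, so confirm any distribution result from it with freshly stained BODIPY sections or electron microscopy. Nile Red's broad emission and membrane staining suit this panel poorly.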